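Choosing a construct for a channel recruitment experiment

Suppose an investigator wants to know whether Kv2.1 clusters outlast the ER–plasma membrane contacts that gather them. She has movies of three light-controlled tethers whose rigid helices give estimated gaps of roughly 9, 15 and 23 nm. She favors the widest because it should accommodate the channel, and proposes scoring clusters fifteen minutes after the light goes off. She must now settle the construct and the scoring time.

The length of a rigid spacer governs how long contacts persist as well as how wide they are. Longer spacers yield faster formation, bigger patches, slower dissolution and a higher final level, opposite to what effective concentration suggests. Clusters seen at fifteen minutes could therefore simply occupy surviving contacts.

The investigator should first obtain contact area fraction from the plasma membrane partner's channel, in cells matched for expression and illumination. Fitting recovery to A(t) = P + (A_peak − P)exp(−k_off·t), with an adjustable plateau P, gives the half-time, ln2/k_off. Relative to baseline A₀, the unrecovered fraction is (P − A₀)/(A_peak − A₀). A longer movie at non-activating wavelengths tests whether that plateau holds.

She should then choose the shortest tether that admits Kv2.1, and score only after contact area regains baseline. Narrow gaps largely exclude this channel, so entry must be checked directly. MAPPER labels narrow and wide contacts alike and cannot answer that question. If no construct allows both entry and full recovery, she should score only sites where the contact has visibly disappeared.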